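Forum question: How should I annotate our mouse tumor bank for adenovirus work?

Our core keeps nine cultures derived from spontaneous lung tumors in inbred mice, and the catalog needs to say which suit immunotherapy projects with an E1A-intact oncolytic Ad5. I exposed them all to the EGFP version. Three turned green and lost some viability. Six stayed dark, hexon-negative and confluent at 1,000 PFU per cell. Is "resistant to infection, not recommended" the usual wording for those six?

Best answer: Test those six for E1A before labeling them. Human adenovirus can enter a mouse cell and stall after early gene expression, leaving no detectable EGFP, hexon or killing. Such cells may still raise surface MHC I and CD80 and form tumors that respond to treatment. Your label could steer people away from useful models.

1. Expose each culture to 0, 10, 100 and 1,000 PFU per cell, with a permissive human line such as A549 alongside. All doses and times here are starting points.
2. Blot for E1A at 24 and 48 hours. Include cells washed immediately after virus addition to reveal inoculum carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA cannot settle entry, since particles stuck to the surface contain it too.
3. List every culture with newly made E1A as a candidate. This is the decision that matters most. Exclude one only if E1A is undetectable at the top dose while A549 is positive.
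4. Follow EGFP, any therapeutic transgene, hexon and viability through day four. Catalog these separately, because users studying lysis, spread or payload activity need cells that support those processes.
5. Stain live cells for MHC I and CD80 at about 100 PFU per cell, while E1A is detectable. Never gate on EGFP. Calculate (treated median fluorescence − background) / (mock median fluorescence − background) in three independent experiments.
6. Before calling a model responsive, compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Start with five intratumoral doses of 7.5 × 10^8 PFU, and test immune dependence by CD8 depletion.

The evidence rests on one mouse line and one backbone, so each pairing needs its own measurements. E1A shows entry but is not a proven cause of the immune response. Note in the catalog that this screen does not apply to E1-deleted vectors.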